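A detector built around one version of something reports other versions as missing. I've met this twice in my reading. Standard genome repeat searches look for dispersed elements and short units, so long tandem arrays can slip through until a different program examines the leftovers.

Then there's Mycoplasma bovirhinis, from cattle. Reference primers read one version of the drug target gene parC, while the mutation associated with poor susceptibility often sits in another. In both cases, repeating the original search would get me nowhere.

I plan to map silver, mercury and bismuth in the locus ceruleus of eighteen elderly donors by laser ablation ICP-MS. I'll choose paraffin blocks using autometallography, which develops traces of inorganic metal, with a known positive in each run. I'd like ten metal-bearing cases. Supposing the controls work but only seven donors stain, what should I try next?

My eleven rejects would have failed a test for just one kind of chemistry, which leaves other kinds unexamined. They're my unmasked DNA, or my unamplified gene. Ordering more brains could mean shelving the very cases I need, and longer development shouldn't reveal compounds that can't seed grains.

I'd map those eleven along with the seven, on adjacent sections from the same side. Despite its poorer sensitivity, ablation finds metal in roughly half or more of stain-negative cases here, usually silver, probably because it ignores chemical form. The evidence is modest, but I might gain five or six. I'll keep stain-only cases too, since neither method can vet the other. For double positives, I won't name silver as the source of grains unless potassium cyanide pretreatment, done under our safety rules, eliminates them.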